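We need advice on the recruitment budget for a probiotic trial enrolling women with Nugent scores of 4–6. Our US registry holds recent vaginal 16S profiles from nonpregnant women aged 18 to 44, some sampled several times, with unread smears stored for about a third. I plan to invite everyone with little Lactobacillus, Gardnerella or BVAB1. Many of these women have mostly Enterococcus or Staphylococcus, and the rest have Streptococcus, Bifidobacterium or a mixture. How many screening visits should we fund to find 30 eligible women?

Your budget depends on how many invitees really score 4–6, and your list probably contains fewer than you expect. On paper, they earn four points for absent lactobacilli and none for cocci. In practice, 0–3 is the commonest result when Enterococcus or Staphylococcus dominates, so many would fail screening. Estimate the yield for each subtype before committing money.

1. Align your taxon names with the VALENCIA reference. Its fixed centroids keep assignments stable as the registry grows.

2. Calculate Yue–Clayton similarity to every centroid as θ = Σpq / (Σp² + Σq² − Σpq), summing over taxa, with p for the sample's proportions and q for the centroid's. Accept the largest, reviewing poor or nearly equal matches. Sorting by dominant taxon will serve temporarily if you lack centroids.

3. Split community state type IV-C into mixed C0, which has some Prevotella, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4. Treat C2 and C4 as most likely to score below your entry range, although some women will qualify. Do not assume the others are intermediate, since IV-C overall gives varied scores.

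4. Have the stored smears scored by someone who has not seen the profiles, and tabulate categories by subtype. Count both women and slides. Re-examine unexpected results, noting rods and cocci separately, before blaming either laboratory.

5. Using one visit per woman, estimate each subtype's fraction scoring 4–6. Weight these fractions by each subtype's share of invitees to obtain the overall yield, f. You need about 30/f visits, plus a margin for uncertainty and for communities changing before screening. If that exceeds your list, recruit more widely.

6. Check the boundaries behind any borrowed figures, since some define intermediate as 4–7. Use pH only as support, because C2 and C4 commonly fall on either side of 4.5.

Evidence on these uncommon subtypes is too thin to supply exact probabilities, so budget a range based on your own slides and decide eligibility from a fresh smear.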